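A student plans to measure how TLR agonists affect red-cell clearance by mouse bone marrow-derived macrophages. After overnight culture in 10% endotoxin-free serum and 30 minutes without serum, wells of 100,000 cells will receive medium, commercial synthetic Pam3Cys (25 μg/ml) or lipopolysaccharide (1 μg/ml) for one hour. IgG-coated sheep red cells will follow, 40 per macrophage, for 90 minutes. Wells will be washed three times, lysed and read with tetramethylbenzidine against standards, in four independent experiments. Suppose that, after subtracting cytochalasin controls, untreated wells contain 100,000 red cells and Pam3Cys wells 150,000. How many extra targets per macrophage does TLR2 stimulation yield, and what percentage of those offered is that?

From the macrophage's side, the experiment is a short serum withdrawal, an hour of agonist and 90 minutes among abundant opsonised targets. That interval is tolerated well and is shared by the untreated cells. TLR signalling begins within minutes, so the cells should still be stimulated while feeding.

One question is whether they encounter only a TLR2 ligand. At 25 μg/ml, lipopolysaccharide contamination of roughly one part in 25,000 would supply 1 ng/ml, enough to engage TLR4. That is a real concern for material purified from bacteria, but this lipopeptide is chemically synthesised and has no evident source of such contamination. The serum is endotoxin-free, and its withdrawal also reduces the binding protein that helps cells sense traces of lipopolysaccharide. TLR2 is much the likelier route.

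Next, a red cell may be bound without being swallowed, survive the washes and contribute haemoglobin to the reading. The cytochalasin wells permit binding while blocking engulfment, so their subtraction largely removes this signal. Residual binding would have to differ by half the entire baseline uptake to explain the increase, which is unlikely with controls matched to each treatment.

Once swallowed, a red cell begins to be digested. The assay detects the peroxidase-like activity of haem, however, and most of that should survive a period in which many targets have been inside for well under 90 minutes. Any loss would make uptake a slight underestimate.

The arithmetic therefore stands. Uptake rises from 1.0 to 1.5 red cells per plated macrophage, so TLR2 stimulation yields 0.5 extra target per macrophage, a 50% increase. The additional 50,000 cells are 1.25% of the 4 million offered, with total uptake rising from 2.5% to 3.75%.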